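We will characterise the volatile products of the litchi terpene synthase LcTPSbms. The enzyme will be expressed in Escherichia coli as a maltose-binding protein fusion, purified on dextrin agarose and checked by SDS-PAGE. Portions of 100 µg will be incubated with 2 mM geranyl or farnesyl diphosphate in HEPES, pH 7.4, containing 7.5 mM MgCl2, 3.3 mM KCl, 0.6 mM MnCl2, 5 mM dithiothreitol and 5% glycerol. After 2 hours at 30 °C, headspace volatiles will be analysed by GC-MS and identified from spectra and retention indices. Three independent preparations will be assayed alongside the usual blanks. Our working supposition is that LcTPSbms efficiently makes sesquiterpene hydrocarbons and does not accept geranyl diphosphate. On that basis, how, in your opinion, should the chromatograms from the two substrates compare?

If this experiment gave a wrong answer despite clean blanks, the cause would have to be something that comes in with the protein or happens only to genuine product.

Co-purified bacterial activity is the first candidate, since a buffer blank would miss it. However, maltose-binding protein has no terpene synthase activity, and laboratory E. coli has no sesquiterpene cyclase. Its farnesyl diphosphate synthase could extend geranyl diphosphate only with isopentenyl diphosphate, which you aren't supplying. Trace phosphatases could release geraniol or farnesol, but these alcohols are readily distinguished from sesquiterpene hydrocarbons.

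Spontaneous breakdown is also real, because magnesium and especially manganese promote solvolysis of allylic diphosphates. It gives mostly linalool or nerolidol and related alcohols, with traces of hydrocarbons. Two hours at pH 7.4 and 30 °C should convert only a small fraction, and your enzyme-free blanks will show it. It would matter for a barely active enzyme, but should not rival 100 µg of an efficient one.

The remaining blind spot is the hot injector, which can rearrange certain products, such as germacrene A to β-elemene. That would change a peak's name without changing which substrate was used. If elemenes appear, repeat the injection with a cooler inlet.

On your supposition, then, the chromatograms should differ clearly. Farnesyl diphosphate should give one or more strong sesquiterpene hydrocarbon peaks, typically with a molecular ion at m/z 204, fragments such as 161 and 93, and retention indices of roughly 1350 to 1600 on a nonpolar column. These should be absent or negligible in the blanks. Geranyl diphosphate should give a trace much like its own blank, perhaps with a little linalool or geraniol, but with no substantial enzyme-dependent monoterpene hydrocarbons at m/z 136. Your design should show that contrast as it stands.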